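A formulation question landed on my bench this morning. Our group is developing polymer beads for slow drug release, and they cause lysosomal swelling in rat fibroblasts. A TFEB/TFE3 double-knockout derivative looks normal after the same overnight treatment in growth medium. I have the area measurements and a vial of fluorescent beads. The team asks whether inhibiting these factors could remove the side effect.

A cell containing hardly any beads would look normal too, and that would be useless for drug delivery. Mouse fibroblasts without TFEB and TFE3 can collect less dextran and no detectable additional cholesterol from liposomes, even with plenty of nutrients. That is not a consistent finding across labs, so I should test it in our rat lines.

I will start with uptake, using several concentrations and early time points, with extra high doses for the knockout. After washing, I will calculate load as treated minus vehicle fluorescence, each per milligram of protein. Confocal sections should confirm that the beads are in lysosomes, since surface beads would inflate the number. A short dextran pulse will check fluid uptake.

Then I will pick separate concentrations that put equal amounts inside both lines, hold incubation time constant, check vehicle toxicity, and measure load and swelling together. If equally loaded knockouts swell just as much, the benefit was probably poor delivery. If they swell less, inhibition deserves a closer look. If I cannot match loads, I cannot answer yet.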